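A microbiologist naturally assumes that a mutant which recovers when its missing gene is switched on was rescued by that gene. Yet the sugar used as the switch can restore some sugar-metabolism mutants by itself, in some cases probably by bypassing their blocked pathway.

Similarly, acid and base fed into a shallow well make a soap-like surfactant, which seems to drive the resulting swirls. But the feeds stir the liquid even when no surfactant forms, possibly through buoyancy. Both agents take credit for what supplying them does.

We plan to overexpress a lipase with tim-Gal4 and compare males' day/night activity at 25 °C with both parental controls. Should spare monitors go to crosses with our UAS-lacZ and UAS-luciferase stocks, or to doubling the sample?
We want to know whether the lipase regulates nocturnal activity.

Here too, the controls remove the agent along with the means of supplying it.

| Case | Credited | Comes along |
|---|---|---|
| Bacteria | Gene | Sugar |
| Well | Surfactant | Feeds |
| Flies | Lipase | Making extra protein |

The lipase's role could therefore be exaggerated or invented. Even unrelated proteins driven by tim-Gal4 can shift day/night activity, possibly through expression burden, while period and rhythm strength stay normal. Parental controls make no driven protein, so doubling them cannot help.

Choose the extra crosses, matching background and copy number, and add their UAS-only controls. Record all seven genotypes together, about 32 flies each. Credit the lipase only if it differs consistently from both unrelated proteins and its parents.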